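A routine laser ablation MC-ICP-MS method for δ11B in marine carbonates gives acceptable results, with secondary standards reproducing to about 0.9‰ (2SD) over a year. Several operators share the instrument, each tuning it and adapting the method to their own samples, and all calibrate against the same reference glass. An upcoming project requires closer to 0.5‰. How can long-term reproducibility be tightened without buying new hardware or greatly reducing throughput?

The best bet is one shared tuning protocol, plus normalisation to a carbonate standard in every session. The offset between glass and carbonate varies with plasma conditions and ablation settings, so a common glass does not cancel differences between operators.

1. Split the past year's secondary standard data by session, operator and spot size on both carbonate and glass. Dominant scatter between sessions points to tuning or calibration, while scatter within them points to signal or heterogeneity.
2. Tune to numerical targets, such as ThO/Th below about 0.3%, U/Th near 1 on NIST 610, and a gas flow where ¹¹B/¹⁰B is insensitive to small changes. Maximum sensitivity is often less stable.
3. Fix fluence and repetition rate, allow two or three validated pairs of sample and glass spot sizes, and use one data reduction script. Widening only the sample spot can raise δ11B on a Neoma MS/MS with a nanosecond laser, so match diameters there. On older instruments it tends to lower δ11B, and matching ablated mass may work better. Check yours by holding the glass spot fixed and measuring a homogeneous carbonate at smaller, equal and larger diameters.
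4. Measure the baseline beside ¹⁰B while ablating carbonate. Scattered Ca and Ar ions bias low-boron samples on many instruments, so correct each session using two or three carbonates spanning your B/Ca range.
5. Keep an independent carbonate as a check, with a shared control chart and agreed rejection limits.

If scatter within sessions dominates, use larger spots on both sample and glass and recheck accuracy, or average three or four, and try a more homogeneous standard, such as a nanopowder pellet.

Trial this for a month with every operator. If it still misses 0.5‰, give the project to one operator in dedicated sessions, and measure key samples on two separate days.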